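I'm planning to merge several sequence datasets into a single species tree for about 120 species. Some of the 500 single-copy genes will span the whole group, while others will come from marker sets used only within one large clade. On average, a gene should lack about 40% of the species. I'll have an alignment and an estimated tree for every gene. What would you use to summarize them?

I would use support-weighted ASTRID, because many of your genes will be restricted to clades.

Going by the percentage alone, you would pick hybrid weighted ASTRAL. With randomly placed gaps, it leads ASTRAL-III in simulations at 20–60% missing, though it lags at 80%, where you would run Asteroid and unweighted ASTER together with ASTRAL-III. When genes are confined to clades, however, both weighted ASTRAL and ASTRAL-III lose accuracy as absences grow, while ASTRID holds steady. That advice rests on a single simulated setting reaching about 45% missing, a range that includes your 40%.

Once the data are merged, tabulate which species each gene contains. Retain the weak branches, obtain aBayes supports from IQ-TREE, and run:

`wastrid -n 0.333 -i genes.tre -o astrid.tre`

For comparison, give the same file to weighted ASTRAL:

`astral-hybrid -x 1 -n 0.333 -i genes.tre -o astral.tre`

Both commands convert the supports internally, so don't transform them first. Present the ASTRID tree as your main estimate, and point out the clades on which weighted ASTRAL differs.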